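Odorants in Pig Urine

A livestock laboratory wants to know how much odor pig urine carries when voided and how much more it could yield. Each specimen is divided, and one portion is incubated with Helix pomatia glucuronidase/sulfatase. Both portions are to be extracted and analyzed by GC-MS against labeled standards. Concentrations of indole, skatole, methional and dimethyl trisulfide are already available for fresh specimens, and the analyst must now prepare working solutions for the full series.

Working solutions for the incubated portions should be based on measured increases, because molecular structure is a poor guide. Dimethyl trisulfide and methional offer no evident place for conjugation, but in human urine this treatment commonly raises them tenfold or more. Even close relatives behave differently: skatole rises a fewfold and indole several hundredfold. A standard mixture suited to fresh urine can thus leave treated portions far outside the calibrated range.

The human figures are provisional and may not transfer to pigs, so use them only to start a pilot.

1. Incubate 10 mL of urine from each of several animals with 10 mL of pH 5 acetate buffer and 0.2 mL of enzyme (at least 100,000 units/mL) for 15 hours at 37 °C.
2. Add each standard in an amount equal to fresh concentration × urine volume × provisional increase.
3. Compare with calibrators covering analyte-to-standard ratios of 1:5 to 5:1, and repeat with adjusted amounts until the ratios approach 1:1.
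4. Prepare a separate mixture for treated portions from these results.

Investigate surprising increases with enzyme-free urine, enzyme in buffer alone, and a digest containing azide to suppress bacteria.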